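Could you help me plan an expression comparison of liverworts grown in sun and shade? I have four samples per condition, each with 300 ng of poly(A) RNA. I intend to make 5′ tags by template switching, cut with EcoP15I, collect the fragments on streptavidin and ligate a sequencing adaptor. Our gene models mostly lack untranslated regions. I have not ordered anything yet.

A fragment becomes a read only if it survives capture, PCR and size selection together. You can therefore put biotin on the oligo-dT primer as well as the template-switching oligo (TSO), and you should. Labeling only the TSO leaves the primer able to generate byproducts containing its own sequence, which 5′ biotin-TEG suppresses. Poly(A)-end fragments will now bind the beads, but without the TSO handle they should not amplify exponentially.

1. Order the primer with 5′ biotin-TEG, an EcoP15I site and 20 bases of oligo-dT. Order the TSO with 5′ biotin-TEG, a handle and an EcoP15I site. The two must not share that handle.
2. Reverse-transcribe at least 100 ng of poly(A) RNA with about 1.2 µM of each oligo, then hydrolyze the RNA.
3. Run about three PCR cycles to make double-stranded cDNA, again with biotin-TEG on both primers.
4. Digest, capture and ligate an adaptor with a degenerate two-base 5′ overhang.
5. Amplify from the adaptor and TSO handle for about twelve cycles. Gel-purify the band corresponding to both adaptors plus roughly 25 bases.
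6. Sequence a pilot from the ligated adaptor so that the first bases vary. Before filtering, measure the fraction of reads containing the oligo-dT primer's sequence in either orientation. Evidence for the suppression is thin, and its size is unknown.
7. Map the tags and extend your gene models over the observed peaks, stopping short of same-strand neighbors. Otherwise, missing untranslated regions could leave a large share unassigned.
8. Calculate expression as 1,000,000 × gene tags ÷ all mapped tags. Do not correct for length, since each transcript supplies one tag.
9. Check several genes by qRT-PCR. Trust sun-to-shade ratios more than absolute levels, because internal EcoP15I sites can skew nearby counts about threefold.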